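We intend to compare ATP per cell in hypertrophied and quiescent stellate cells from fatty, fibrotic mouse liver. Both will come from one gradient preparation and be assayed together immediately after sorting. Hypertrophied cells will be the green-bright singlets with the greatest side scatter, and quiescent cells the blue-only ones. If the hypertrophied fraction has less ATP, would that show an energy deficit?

Most people would worry about batch differences, but your fractions share a preparation and an assay. What concerns me is defining one group by the far end of an indirect signal. Injured cells can gather at such extremes while keeping their marker, so condition gets mistaken for biology.

Your green gate will mostly deliver opaque cells with no discrete droplets. They are probably damaged, which would pull ATP down and could mimic a deficit.

Put an upper limit on side scatter and take the medium band. Find it on a linear axis, ideally read from the 561 nm laser, by test-sorting medium and high bands and inspecting 100–200 cells each under phase contrast and fluorescence. Set the limit where opaque cells start to predominate. Only about half the cells below it will be intact, so bulk ATP remains ambiguous. Before claiming a deficit, confirm it with a single-cell measurement on visibly intact cells that day.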